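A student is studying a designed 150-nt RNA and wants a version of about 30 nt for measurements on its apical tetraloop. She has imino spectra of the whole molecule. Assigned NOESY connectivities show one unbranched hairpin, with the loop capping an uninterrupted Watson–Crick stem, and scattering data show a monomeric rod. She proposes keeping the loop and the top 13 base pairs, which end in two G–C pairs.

Question 1. When is it unsafe to choose a fragment straight from a secondary structure drawing?

Answer. It is unsafe when the RNA has several domains and the drawing is an unverified model. Cuts may then release strands that pair elsewhere, or remove a terminal nucleotide needed for a distant contact. Folding can fail at one length and recover at a shorter one, so the ends are found by imino spectra, using 10-nt steps that continue past failures and then single-nucleotide steps.

Question 2. Does that concern apply to this student?

Answer. No. Her RNA is a single extended hairpin whose pairing has been observed directly. There is no second domain for the loop to touch, and cutting both strands at the same base pair leaves no strand without its partner.

Question 3. What should she do next?

Answer. She should make the proposed 30-mer, anneal it at low concentration to favour the hairpin over a duplex, and compare its imino peaks with her assignments. Small shifts or weaker signals beside the new end are expected. A series of lengths is unnecessary.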